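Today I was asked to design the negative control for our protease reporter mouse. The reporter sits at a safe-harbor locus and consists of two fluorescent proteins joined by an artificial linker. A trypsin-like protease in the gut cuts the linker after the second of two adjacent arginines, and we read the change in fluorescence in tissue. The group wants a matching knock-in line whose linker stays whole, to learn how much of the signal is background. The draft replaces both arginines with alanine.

A rushed control that still got cut would overstate the background and make us underestimate protease activity. So I want the cutting as close to zero as I can get it.

Is there any reason to hold back on the second arginine? There would be if I were editing a native protein for a rescue experiment. Removing both basic residues can then leave the animal close to a null, even with normal expression and localization. In that case I would start with one glutamine at the mapped arginine and compare the line with the substrate and protease knockouts.

But this site is in an artificial linker in an added reporter. The mouse depends on neither the linker nor its cleavage, and all its own substrates remain as they were. There is no native function for the second substitution to destroy.

I will approve the double alanine as drafted. I will confirm that the control fluoresces properly and stays intact with purified protease, then insert it at the same locus. Once we have mice, I will blot gut tissue for fragments and image both lines with identical settings.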